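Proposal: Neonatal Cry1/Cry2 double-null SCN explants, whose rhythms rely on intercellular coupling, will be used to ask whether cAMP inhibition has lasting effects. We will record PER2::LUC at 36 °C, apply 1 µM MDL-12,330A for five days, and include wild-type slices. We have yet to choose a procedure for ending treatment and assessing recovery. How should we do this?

Review: You will be judging permanence from whether a collective rhythm restarts. A rhythm of that kind may stay absent after prolonged suppression while remaining quite capable of returning, and prompt recovery in normal tissue does not exclude this. The mechanism is unknown. If your double mutants behave this way, a single medium change would exaggerate the lasting effect.

This is only a suspicion for your genotype. It comes from Bmal1-null explants, which usually remain arrhythmic after one washout of this drug and restart after a second, whereas wild types recover at once. Even that evidence is slight.

I would build in the check. Record a baseline week, and end treatment by moving inserts into 1.2 mL of warm, drug-free medium with 0.1 mM luciferin. Record for three to seven days, transfer again, and record for at least another week. Give wild-type and vehicle slices identical changes. Move another mutant group into fresh drug each time to test handling alone, and use the vehicle mutants to check that rhythms persist at this culture age. Report recovery after each washout before calling any effect lasting.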